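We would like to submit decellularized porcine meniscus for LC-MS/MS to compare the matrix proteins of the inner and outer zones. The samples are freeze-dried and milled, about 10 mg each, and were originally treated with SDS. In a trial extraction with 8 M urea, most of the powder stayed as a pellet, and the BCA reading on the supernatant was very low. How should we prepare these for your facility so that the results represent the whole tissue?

Please send the milled powder itself, because the pellet needs digesting too. Meniscus is mostly crosslinked collagen that urea won't dissolve, so your result is expected, and the supernatant alone would misrepresent the tissue. BCA also underestimates collagen, so match samples by dry weight.

Weigh 2 to 3 mg into low-binding tubes and keep the rest in reserve. Ideally, send paired inner and outer zones from at least four or five animals, milled equally finely. Include your SDS and wash details, since residual detergent suppresses ionization and needs removing.

For preparation, I'd extract in 4 to 6 M guanidine hydrochloride with reduction and alkylation, then cleave the pellet with hydroxylamine. Both fractions then get cleanup and Lys-C/trypsin digestion. Chondroitinase ABC before the proteases helps, particularly for the GAG-rich inner zone, but treat both zones identically. Running the fractions separately gives better coverage of minor proteins. If you mainly want the abundant ones, digesting the whole urea suspension after dilution below 2 M is cheaper, though it leaves more residue.

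Let's pilot one sample per zone first, measuring hydroxyproline in any final residue to see how much collagen is being missed. On the submission, request a pig database search with hydroxyproline and hydroxylysine as variable modifications, or many collagen peptides will go unidentified.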